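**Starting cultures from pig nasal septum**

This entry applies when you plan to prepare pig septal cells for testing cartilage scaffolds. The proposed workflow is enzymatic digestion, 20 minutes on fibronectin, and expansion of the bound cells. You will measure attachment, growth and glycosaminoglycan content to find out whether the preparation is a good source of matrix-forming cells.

1. **Reserve unsorted digest from each animal.** In adult human septum, selection brings no detectable improvement in short-term growth or glycosaminoglycan content in unsupplemented alginate. Pigs may behave differently.
2. **Count what binds.** About half of human septal cells do, so don't presume rarity.
3. **Don't infer enrichment from CD44 or CD90 positivity.** Culture alone raises both in human cells.
4. **Test bound, unbound and unsorted cells in your scaffold.** Outcomes vary among laboratories, so compare within each animal.
5. **Use unsorted cells unless selection wins.** Otherwise you discard cells for nothing.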